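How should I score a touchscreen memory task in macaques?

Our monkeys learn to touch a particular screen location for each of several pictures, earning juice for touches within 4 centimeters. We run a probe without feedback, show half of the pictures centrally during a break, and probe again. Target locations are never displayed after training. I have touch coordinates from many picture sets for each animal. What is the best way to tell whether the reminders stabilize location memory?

Measure how far each picture's second probe touch lands from its first: drift = sqrt((x2 − x1)² + (y2 − y1)²).

Your reward window pays just as well for a consistently off-center touch. A monkey may therefore retain its own version of the location, and a central reminder gives it nothing to correct that with. Distance to your target can barely change while the touch wanders well away from the remembered point. Subtracting first-probe error won't help, because both distances have already lost their direction.

Persistent offsets are well supported in people, but check them in your animals. Remove first-probe errors over two standard deviations above each monkey's mean, and match reminded and unreminded pictures on that error. Before separating conditions, see whether mean drift is below mean second-probe target error in most monkeys. If it isn't, the offsets may be reaching noise, so use target error.

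Otherwise, take unreminded minus reminded mean drift for each animal and test against zero. Positive values suggest stabilization. Publish target error as well, since a monkey can faithfully remember the wrong place.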